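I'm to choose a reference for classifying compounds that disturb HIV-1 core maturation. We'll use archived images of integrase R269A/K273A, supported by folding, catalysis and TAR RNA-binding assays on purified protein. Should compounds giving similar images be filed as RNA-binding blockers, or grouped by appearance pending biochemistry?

I'd be letting one borrowed mutant define a mechanism. Residues often hold several jobs, and the famous job gets blamed for everything. Stripping aromatic residues from TDP43 makes its droplets seem necessary for splicing, though two of those residues help splicing separately.

The second job here is binding INI1/SMARCB1. I could end up labelling compounds as RNA blockers from an appearance that might reflect either loss.

So I'll group by appearance. R269A/K273A impairs INI1 and RNA binding about equally, and normal folding and catalysis won't expose that. I'll run parallel Alpha assays of the C-terminal domain against TAR and INI1 183–304, below saturation at about 100 mM NaCl, testing the mutant and then wild type with each compound. Anything that removes both interactions gets no RNA-only label.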